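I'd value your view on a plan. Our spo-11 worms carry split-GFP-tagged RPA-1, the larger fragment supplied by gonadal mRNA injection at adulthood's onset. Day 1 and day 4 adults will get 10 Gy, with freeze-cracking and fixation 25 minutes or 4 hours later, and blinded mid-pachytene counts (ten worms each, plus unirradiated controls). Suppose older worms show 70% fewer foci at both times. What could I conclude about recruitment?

At face value, 70% fewer foci would suggest that older germlines recruit RPA-1 poorly. The spo-11 background removes programmed breaks, the dose is matched, and a deficit at both times argues against a short delay.

But a focus is only visible if the larger GFP fragment is present, and you supply it once. Could it last until day 4? Injected mRNA generally decays over hours to a day or so, and the protein is degraded and carried away in oocytes. Three days also allows much of the germline to be replaced. Your older pachytene nuclei will probably have far less reporter, so normal RPA-1 foci would fall below detection at both times. Blinding and unirradiated controls won't correct that.

I would stain with an anti-RPA-1 antibody, since you are fixing anyway, or use a full fluorescent tag at the endogenous locus, checking nuclear levels at both ages. As planned, you couldn't conclude that recruitment declines, because reporter loss alone could produce the whole difference.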